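We run a gel on an antibody fragment to check that it's pure. The proper fragment has one heavy and one light chain, but some heavy chains pair with themselves. That dimer binds no antigen, yet runs like the real thing, so the preparation looks better than it is.

Or consider blotting HeLa cells for the protein RUFY1. One antibody gives a band just where the short form belongs, but the band survives RUFY1 depletion. Another protein is inflating the count. In both cases, something unwanted hides at the position of something wanted.

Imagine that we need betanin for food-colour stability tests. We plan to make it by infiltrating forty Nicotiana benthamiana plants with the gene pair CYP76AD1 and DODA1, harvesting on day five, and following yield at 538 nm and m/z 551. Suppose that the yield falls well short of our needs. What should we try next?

Before you say "more plants", look at how we're keeping score. That wavelength and that mass are our band on the gel, and betanin shares both with its isomer gomphrenin I. Even our disappointing figure may overstate the betanin, and scaling up could leave us testing the wrong colourant.

The gels can't tell us which isomer to expect, but the modest evidence from this plant points to gomphrenin I. We supplied nothing to add the sugar, and a resident enzyme probably puts it on betanidin's position 6, whereas betanin needs position 5. So add a betanidin or cyclo-DOPA 5-O-glucosyltransferase, which should make betanin the main product and, with a suitable enzyme and strongly expressing constructs, can give roughly 700 mg per kilogram of fresh leaf. Then run the old and new extracts on C18 beside both standards, and scale up once the main peak has betanin's retention time.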